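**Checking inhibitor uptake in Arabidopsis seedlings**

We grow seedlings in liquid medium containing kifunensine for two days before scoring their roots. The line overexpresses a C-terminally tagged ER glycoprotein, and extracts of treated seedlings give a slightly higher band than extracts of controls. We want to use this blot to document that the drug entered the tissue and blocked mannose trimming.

1. Do not rely on shift size. An uncleaved signal sequence adds about 2–4 kDa and can mimic retained mannose.
2. Run both denatured extracts with and without complete deglycosylation on one gel to isolate the sugar contribution. Use PNGase F, remembering that plant core α1,3-fucose blocks it.
3. Subtract the digested gap from the undigested gap, because only the portion that disappears reflects N-glycans.
4. Report any remainder as unexplained. Delayed signal cleavage is an unproven explanation for such a remainder in mammalian EDEM1, and it may not apply to plants.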